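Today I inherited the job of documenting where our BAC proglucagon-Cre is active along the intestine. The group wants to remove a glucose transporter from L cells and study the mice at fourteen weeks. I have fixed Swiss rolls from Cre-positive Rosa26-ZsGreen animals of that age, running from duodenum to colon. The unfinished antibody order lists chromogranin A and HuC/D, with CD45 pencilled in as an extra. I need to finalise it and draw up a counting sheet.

I should order GLP-1, vimentin and α-smooth muscle actin antibodies, and give lamina propria equal standing with epithelium on the sheet. With this driver, hormone-negative mesenchymal cells become visible in villus cores after birth. The drafted panel would leave them as unexplained green cells, and I need both mesenchymal markers because their staining varies.

The rolls are the right age. Starting at proximal duodenum, I will scan many villi for patches of spindles or lacteal-like strands, taking confocal stacks at overlaps. An epithelial GLP-1 cell stays an L cell even if it has vimentin.

Each mouse and region gets three results. Green GLP-1 cells over all GLP-1 cells gives coverage. Green GLP-1 cells over all green cells, stroma included, gives specificity. Villi with green cores over villi inspected gives the stromal spread.

If cores are green, I will check transporter expression and recombination in separated fractions and retrace in knockouts. Whether stromal transporter loss matters is unknown, so expression in both compartments means confirming our phenotype with an epithelium-restricted Cre.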